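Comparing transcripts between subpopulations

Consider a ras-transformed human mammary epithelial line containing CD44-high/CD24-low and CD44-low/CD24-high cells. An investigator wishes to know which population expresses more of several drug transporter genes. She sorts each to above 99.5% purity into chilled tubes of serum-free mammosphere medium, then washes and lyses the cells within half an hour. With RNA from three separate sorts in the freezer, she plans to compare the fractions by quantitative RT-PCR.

A sort establishes identity only at the time of collection. During two weeks of attached growth in mammosphere medium, stem-like cells can generate CD24-high epithelial progeny while non-stem cells die, which is why expansion calls for supplemented medium with 10% serum. These cells, however, stayed cold and were lysed within half an hour, leaving no opportunity for such growth. Proceed with ordinary quantitative RT-PCR, normalising to validated reference genes and pairing fractions by sort. Reports on stability in culture differ, so verify the markers if later work includes expansion.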